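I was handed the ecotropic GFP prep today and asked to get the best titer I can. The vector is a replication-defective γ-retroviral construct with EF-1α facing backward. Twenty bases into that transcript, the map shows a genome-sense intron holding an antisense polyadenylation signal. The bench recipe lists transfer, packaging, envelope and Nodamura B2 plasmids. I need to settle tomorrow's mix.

I'll leave B2 out. It helps when opposing transcripts form double-stranded RNA, but this intron stops the backward transcript early, so B2 has nothing to rescue and can lower titer. Evidence for that penalty is thin, and I can check it with three paired preps, balancing DNA with empty plasmid. Tomorrow's mix is just transfer, packaging and envelope, and I expect nearly dark producers. If titer still disappoints, I'll look for competing splice sites around the packaging signal. With VSV-G, I would also suspect spliced progeny re-entering the producers.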